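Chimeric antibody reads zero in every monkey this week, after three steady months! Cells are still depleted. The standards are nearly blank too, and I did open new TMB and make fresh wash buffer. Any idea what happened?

My best bet is sodium azide in the new wash buffer, which inhibits HRP, followed by a problem with the new TMB. Blank standards mean the assay failed, so those zeros say nothing about the monkeys, and continued depletion fits with the antibody still being there.

Assuming this is your usual HRP ELISA, these are the causes to consider:

1. The wash buffer contains azide or was made incorrectly. Check the label on the PBS stock, the dilution and the pH. Remake it as azide-free PBS with 0.05% Tween 20 at pH 7.2 to 7.4, flush the washer, and replace any diluent made from it.
2. The TMB is inactive or a different product. Check whether it is a two-component version that needs peroxide added. Otherwise, try another lot at room temperature.
3. The conjugate has failed, or a step was missed. Use a fresh aliquot and check the coating and detection dilutions.

You can separate these in about fifteen minutes. Dilute the conjugate to working strength in known azide-free PBS and, separately, in the new wash buffer. Leave both for ten minutes, then add 10 µL of each to 100 µL of new TMB and of old or borrowed TMB. A working combination turns blue within a minute or two.

Weaker color from the wash buffer dilution implicates the buffer, color only with the old TMB implicates the new bottle, and no color anywhere points to the conjugate. If everything turns blue, the buffer is still a suspect, because this test dilutes any inhibitor. In that case, run standards on freshly coated strips, comparing the new wash with an independently made batch. If both fail, replace the capture reagent and standard.

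Save the sera until the curve is back, then rerun them alongside an earlier positive sample. Only if those controls work and this week's samples still read zero would I test for anti-drug antibodies.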